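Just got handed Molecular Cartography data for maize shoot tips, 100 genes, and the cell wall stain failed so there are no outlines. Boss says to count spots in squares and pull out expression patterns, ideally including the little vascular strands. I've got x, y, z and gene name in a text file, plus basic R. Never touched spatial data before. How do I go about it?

I would count transcripts in squares, then use non-negative matrix factorization (NMF), which finds sets of genes that occur together and needs no outlines.

- Load the file with data.table::fread and plot a few known markers with ggplot2 and coord_fixed. Ignore z for now.
- Check the units. These coordinates are usually pixels of about 0.138 µm, but confirm that in your run report and convert.
- Start with 10 µm squares. Make an ID with `d$bin <- paste(floor(d$x/10), floor(d$y/10))`, then count with `m <- unclass(table(d$bin, d$gene))`. Keep sections separate.
- Drop control probes, undetected genes and squares with fewer than about 10 spots, checking that this doesn't erase real tissue.
- Run `fit <- RcppML::nmf(m, k = 10)`, also trying 6 and 15 patterns and several seeds. The w matrix holds scores to plot at each square's position, and h holds the gene weights.

Good patterns have several sensible genes and resemble anatomy, such as knotted1 in the meristem but absent from leaf primordia. If you get speckled, single-gene patterns, the squares may hold too few spots for related genes to appear together. Try 15, 20 and 40 µm and keep the smallest size where such patterns are rare, or use fewer patterns. Squares can span several cells, since NMF separates mixtures.

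Large squares can still swallow the vascular strands. If that happens, use 3 to 5 µm squares and blur each gene's map (Gaussian sigma around 5 µm) before filtering and NMF. Check the strands against raw vascular marker spots and DAPI, if you have it.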